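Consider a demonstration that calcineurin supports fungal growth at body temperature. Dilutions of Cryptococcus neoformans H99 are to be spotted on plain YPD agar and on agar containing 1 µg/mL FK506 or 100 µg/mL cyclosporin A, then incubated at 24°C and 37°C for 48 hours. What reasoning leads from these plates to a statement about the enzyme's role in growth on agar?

A drug plate reflects both the cell's need for an enzyme and the drug's effect on the cell. It therefore measures need when treatment mimics loss of the enzyme. That condition fails in a tolerant C. gattii strain, where deletion hurts more than FK506 at 37°C and mutants must be tested on agar and in liquid. H99, however, is sensitive, and both drugs and deletion block its growth on agar at 37°C. The condition holds, so run the inhibitor plates and read heat-specific growth failure as a need for calcineurin.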